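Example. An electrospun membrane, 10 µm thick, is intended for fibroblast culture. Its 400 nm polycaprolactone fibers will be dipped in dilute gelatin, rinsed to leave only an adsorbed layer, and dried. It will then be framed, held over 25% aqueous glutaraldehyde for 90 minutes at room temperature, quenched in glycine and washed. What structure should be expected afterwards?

Leftover aldehyde might worry a cell biologist, but quenching and washing are provided for.

Humid fixation of a fine mesh does raise the possibility of fusion, which requires that water soften the body of the fibers. Pure gelatin meets that condition. It is therefore spun onto thick polyvinylpyrrolidone fibers, which collapse, apparently take up the moisture, and are dissolved after mounting, leaving the gelatin's shape intact.

These fibers, however, are made of polycaprolactone, which neither dissolves nor appreciably swells in water, and the adsorbed gelatin is far too thin to fill the gaps. Expect an open mesh of essentially unchanged diameter. Crosslink the framed membrane as planned in a fume hood, without a backing, then quench, wash and equilibrate it in medium.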